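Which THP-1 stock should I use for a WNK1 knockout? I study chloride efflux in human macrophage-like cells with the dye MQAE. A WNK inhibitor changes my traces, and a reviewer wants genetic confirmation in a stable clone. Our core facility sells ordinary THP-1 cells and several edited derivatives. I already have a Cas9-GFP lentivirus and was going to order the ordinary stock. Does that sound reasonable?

Ask for a derivative lacking NLRP3, ASC or caspase-1. Ordinary THP-1 cells have a functional inflammasome, and immortalized mouse macrophages with that pathway appear to lose their Wnk1 nulls during cloning. The likely reason is that poorly compensated chloride and potassium loss triggers NLRP3 and pyroptosis. Good guides could thus leave you with nothing better than heterozygotes. Chloride efflux can be measured without NLRP3, so switching costs you little.

First verify that the derivative releases no IL-1β after LPS plus nigericin. Transduce it with guides against human WNK1, sort GFP-positive cells, and grow 30–40 single clones. Identify nulls by sequence and by blot, using a gradient gel and an overnight cold transfer for this large protein. Take your controls from the same derivative.

Budget for roughly 20% nulls, but treat that as a guess for human cells. The mouse evidence is slim, and the cause of loss is unproven. Editing the ordinary stock in parallel, with similar initial editing efficiency, would tell you whether THP-1 cells share the problem.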